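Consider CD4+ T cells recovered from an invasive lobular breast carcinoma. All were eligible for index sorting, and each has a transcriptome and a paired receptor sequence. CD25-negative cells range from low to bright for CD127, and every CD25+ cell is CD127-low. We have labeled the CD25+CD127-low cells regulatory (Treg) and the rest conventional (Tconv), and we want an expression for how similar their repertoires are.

A dividing T cell passes its receptor to its descendants, so each gate samples a distribution of clones. We can build the measure from those distributions.

1. Count the cells of clone i in each gate and divide by that gate's total. Call the Treg frequency pᵢ and the Tconv frequency qᵢ.

2. Ask what contributes to qᵢ. If a fraction w of the Tconv gate is CD25+CD127+, then qᵢ = (1 − w)nᵢ + wdᵢ, where nᵢ and dᵢ are frequencies among CD25-negative and double-positive cells.

3. Draw one cell from each gate. The probability that they belong to the same clone is Σpᵢqᵢ = (1 − w)Σpᵢnᵢ + wΣpᵢdᵢ.

4. Examine the last term. In breast tumors, double-positive cells can express an activated Treg program, including FOXP3, CCR8, LAYN and CTLA4, and share many Treg clones. When present, they can inflate apparent sharing between lineages and need their own group. Here, every CD25+ cell is CD127-low, and the bright CD25-negative cells show that the CD127 stain worked. Thus w = 0 and qᵢ = nᵢ, so the usual two gates stand.

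5. Find the matching probability for two draws, with replacement, from a single gate. It is Σpᵢ² for Tregs and Σqᵢ² for Tconv.

6. Divide the between-gate probability by the mean of the within-gate probabilities. This gives the Morisita–Horn similarity, 2Σpᵢqᵢ/(Σpᵢ² + Σqᵢ²), which is zero with no sharing and one for identical distributions.

7. Make the routine checks. Confirm the Treg program in the Treg gate, and ask whether measured sort impurity could explain clones abundant on one side but rare on the other.

Report this single similarity with both cell counts. It describes shared ancestry among the sampled cells, without showing whether either population gave rise to the other.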